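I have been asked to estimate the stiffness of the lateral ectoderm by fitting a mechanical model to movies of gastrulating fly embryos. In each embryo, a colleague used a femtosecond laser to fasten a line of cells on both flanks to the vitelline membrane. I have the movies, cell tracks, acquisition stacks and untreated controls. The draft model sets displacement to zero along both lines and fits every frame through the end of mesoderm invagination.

Before fitting, I need to know how long that zero displacement is true, which depends on where the laser was focused. A focus at the interface between epithelium and vitelline membrane holds throughout invagination. A focus just 2–5 μm below the tissue surface resists at first, then detaches. If I keep a detached boundary fixed, the fit will absorb the extra movement into a false stiffness.

I will look for the treatment depth in the stacks, then draw kymographs across each line for the whole movie. Early stillness tells me little, because even untreated flanks barely move until about six minutes after ventral cells have lost 20% of their apical area.

Resumed ventral movement of the treated cells marks release. I will score each side separately, fix its boundary only until that frame, and then free it or end the fit. There is no established curve for converting depth into holding time, and well-placed anchors can tear, so every embryo needs this check. If too little anchored footage remains, I will request new embryos treated right at the interface.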